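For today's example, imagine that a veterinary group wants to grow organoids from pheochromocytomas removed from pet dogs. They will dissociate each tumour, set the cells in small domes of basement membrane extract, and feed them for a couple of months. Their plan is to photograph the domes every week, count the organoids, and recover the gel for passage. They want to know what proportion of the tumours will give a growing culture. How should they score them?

Before you score anything, ask where an organoid could be. Photographing the dome assumes that growth stays in the gel. In first platings of adult human pheochromocytoma, organoids emerge outside it, from roughly two weeks or later, while the cells inside often draw together into one dense cluster. Whether canine cells behave that way is not established, and that is a reason to look. If they do, this group could write off a growing culture as a failure and then throw its organoids away.

So here is the procedure. First, for each dog, choose a few wells and scan them on the day of plating, wall to wall at 4×, taking in the floor and the full depth of the dome. Record the dome's outline and any aggregates already present, so that you never count those as new growth.

Second, repeat the scan every week until first passage. Hold one size threshold throughout, and keep three tallies: organoids outside the original outline, organoids inside it, and dense clusters.

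Third, protect whatever may be out there while you find out. At each feed, draw the medium gently from a clear spot, and examine it before it goes into the waste.

Fourth, let the scans decide. If growth stays inside the whole time, dome-only imaging is fine for that dog at that passage. If anything arises outside, image and handle all that animal's wells in their entirety. At harvest, that means saving the medium, rinsing the surrounding floor, dissolving the dome, and rescanning to see what you left. Carry both organoids and clusters forward.

And if the group has no way to run the scans? Then they harvest the whole well anyway and keep both kinds of structure. For their success rate, they should count a culture as producing organoids wherever in the well those organoids arise.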